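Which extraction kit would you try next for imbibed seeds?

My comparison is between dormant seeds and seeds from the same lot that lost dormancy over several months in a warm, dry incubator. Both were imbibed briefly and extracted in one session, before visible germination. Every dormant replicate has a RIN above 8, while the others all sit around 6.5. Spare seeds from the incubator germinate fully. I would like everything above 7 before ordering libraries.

A new kit is unlikely to help. Intact controls, consistent replicates and full germination together point to an effect of afterripening itself. Months of warm, dry storage can cost roughly two RIN units, and the deficit can persist through imbibition. The mechanism is unsettled and the size may vary with species and storage conditions. I would suspect technique if your controls deteriorated too, or if scores were erratic or well below 6.

Ask your provider to take samples near 6, and prepare all libraries with a single method suited to that quality. Filtering at 7 would discard your treatment, while adjusting for RIN could subtract the dormancy signal along with it.

Spend your spare seeds on incubating both groups for several days somewhere too cold for germination. Once sequenced, check expressed gene counts, top transcripts and clustering. If the first two are comparable and just one low-RIN group stands apart, general degradation is a poor explanation, though particular transcripts may be affected. Remember that elevated respiration or fermentation genes could reflect recovery from storage.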